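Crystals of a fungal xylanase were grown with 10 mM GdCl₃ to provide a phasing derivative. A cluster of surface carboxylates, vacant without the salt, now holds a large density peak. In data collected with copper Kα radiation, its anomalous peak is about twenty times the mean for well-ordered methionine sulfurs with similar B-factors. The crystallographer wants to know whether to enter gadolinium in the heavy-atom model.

A diffraction experiment averages over many copies of a site. Its anomalous strength is therefore A ≈ Σ q f″, where each element contributes its occupancy q times its scattering factor f″. Sulfur supplies the scale, giving A = f″(S) × site peak / mean sulfur peak.

Ambiguity arises when quite different mixtures give the same A. A modest peak at a histidine and carboxylate site grown with manganese, for example, leaves room for tightly binding stray zinc. Separating those contributions takes measurements across both edges.

Here the size of the peak resolves the matter. At the copper wavelength, f″ is about 0.56 electrons for sulfur, 0.7 for zinc and 12 for gadolinium. Thus A ≈ 0.56 × 20 ≈ 11 electrons. A full zinc site would supply less than one electron, and even iron would supply only about three. Gadolinium must account for nearly all the signal, with q ≈ 11/12.

That occupancy is rough, but no hidden lighter metal could dominate this site. Enter gadolinium, refine its position, occupancy and B-factor, and proceed with phasing.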